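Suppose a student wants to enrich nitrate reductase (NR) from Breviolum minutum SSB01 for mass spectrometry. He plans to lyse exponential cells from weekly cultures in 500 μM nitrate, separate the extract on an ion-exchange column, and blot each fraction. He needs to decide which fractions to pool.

**1. If every fraction were blank, would that show that the column had lost the enzyme?**

No. Routine SSB01 cultures give faint, variable or undetectable NR bands before any chromatography. Nor would blanks show that the cells were not assimilating nitrate. A very small enzyme pool might sustain their growth, though that idea is untested.

**2. How should he prepare the cells?**

He should hold them for four days in nitrogen-free f/2, add 500 μM nitrate, and harvest after three and six hours. This consistently produces a band in SSB01 extracts. He should illuminate them at 150 μmol photons per square metre per second and exclude ammonium, since both darkness and ammonium lower the signal. The cells must stay in nitrate until harvest.

**3. How should he then choose fractions?**

He should first confirm a band near 110 kDa in the unfractionated extract, using purified plant NR and cytochrome f as controls. He should then run the column, blot the fractions beside that extract, and pool those carrying the band.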